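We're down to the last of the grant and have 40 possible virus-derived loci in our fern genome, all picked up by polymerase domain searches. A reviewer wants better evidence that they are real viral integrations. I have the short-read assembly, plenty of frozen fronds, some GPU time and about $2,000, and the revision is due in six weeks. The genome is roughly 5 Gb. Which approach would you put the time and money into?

I'd first rule out reverse transcriptases (RTs), then pay for PCR and Sanger sequencing across virus-host junctions. The alignments behind Pfam's PF05919 and PF00680 have included RT relatives, so even strong hits may be retroelements, which also pass junction PCR. Your budget would buy only thin long-read coverage of 5 Gb.

1. In week one, build trees from your profiles' source alignments. If mixed, build separate viral polymerase and RT profiles, keeping loci that score clearly higher as viral. Search all 40 against nr to remove retrotransposons, confirm with Palmscan and a tree including RTs, then check for junction-spanning read pairs and host-like depth. Save the GPU for structural checks of ambiguous polymerases.
2. In weeks two to four, amplify both junctions of the best 10 to 15 loci, aiming for 400 to 800 bp and budgeting about $1,000. Use RNase-treated CTAB DNA, adding PVP for fern phenolics, with host-gene and no-template controls.
3. Keep the remainder for repeats, and label unverified loci as candidates.

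If most surviving contigs lack usable host flanks, switch immediately to one outsourced PromethION flow cell, since even a few spanning reads are informative.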